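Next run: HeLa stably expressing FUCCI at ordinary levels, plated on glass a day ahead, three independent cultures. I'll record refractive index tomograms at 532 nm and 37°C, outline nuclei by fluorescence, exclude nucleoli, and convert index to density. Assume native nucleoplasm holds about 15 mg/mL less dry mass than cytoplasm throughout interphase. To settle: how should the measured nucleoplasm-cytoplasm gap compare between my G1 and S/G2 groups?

Let's start with what we measure. Refractive index tracks dry mass concentration, with an increment of about 0.19 mL/g, so a 15 mg/mL deficit puts nucleoplasm roughly 0.003 below cytoplasm. That is small but measurable when we average over many voxels. DNA doubles during S phase, but the nucleus also grows, and our premise already says that the native gap stays constant. So we need to ask whether the measurement adds a phase dependence.

Could the reporter do it? FUCCI puts different fluorescent proteins in the nucleus in G1 and S/G2, and the orange or red one can absorb near 532 nm. But even a few micromolar of a roughly 50 kDa fusion contributes only about 0.1 to 0.2 mg/mL, around 1% of our gap. The index change associated with its absorption is also negligible, and its incoherent fluorescence does not form interference fringes. We would need enormous overexpression to matter.

Could geometry do it? Tomography blurs along the optical axis, and S/G2 cells are larger, so boundary mixing may differ a little between groups. However, nuclei in both are several micrometres thick and much wider than the resolution. Sampling away from the nuclear envelope, nucleolar edges and thin cell margins should keep that difference small.

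We should therefore see essentially the same gap in G1 and S/G2, with nucleoplasm about 15 mg/mL below cytoplasm in each. Blurring may trim both values slightly, but we have no reason to expect an appreciable difference between the groups.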